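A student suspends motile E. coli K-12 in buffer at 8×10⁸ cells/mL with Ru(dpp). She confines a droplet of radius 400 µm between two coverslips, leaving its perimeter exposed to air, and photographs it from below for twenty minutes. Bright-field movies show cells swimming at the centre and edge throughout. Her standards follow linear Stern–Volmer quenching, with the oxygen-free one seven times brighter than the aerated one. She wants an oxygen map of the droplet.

**1. Compare the radius with the oxygen penetration length. Can the centre run out?**

The length is L = √(D·c_sat/(k·n)), combining diffusivity, saturation concentration, per-cell uptake and density. In buffer it is roughly 300 µm at 8×10¹⁰ cells/mL. Her suspension is a hundred times thinner, giving about 3 mm. This far exceeds the radius, so no anoxic centre is expected.

**2. Which parts of the image can she convert?**

She can convert the whole droplet. Masking becomes necessary when oxygen-starved cells stop and settle, creating a layer that dims the dye from below and imitates oxygen. Her cells swim everywhere throughout the recording, so that layer is absent and ordinary calibration applies.

**3. How does she calculate the map?**

She subtracts background, divides by the aerated standard's intensity to obtain F, and evaluates c/c_sat = (7/F − 1)/6 at each pixel. For example, F = 1.1 would mean about 89% of air saturation. A high reading at the centre can be taken at face value.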